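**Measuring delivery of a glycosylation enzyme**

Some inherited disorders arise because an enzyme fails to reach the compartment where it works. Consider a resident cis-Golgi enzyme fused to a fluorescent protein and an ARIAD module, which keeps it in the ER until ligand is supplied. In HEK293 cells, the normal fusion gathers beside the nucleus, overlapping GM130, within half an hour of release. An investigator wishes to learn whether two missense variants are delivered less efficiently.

Measure the increase in Golgi enrichment after release, using the normal enzyme as the reference. Enrichment is the mean cargo fluorescence within the GM130 mask divided by the mean in the remainder of the cell.

This measure depends on cargo accumulating in the marked compartment. It can fail for GluN1/GluN2A receptors, which may appear on the surface of HEK293 cells within an hour while their GM130 overlap stays unchanged, and which are better compared by surface staining. The enzyme considered here resides in the Golgi and visibly collects there. Ordinary colocalization is therefore appropriate.

1. Express the normal and variant fusions in parallel for about 24 hours.
2. Treat each with release ligand for 30 minutes, reserving untreated cultures to establish the baseline.
3. Fix and permeabilize the cells, then label GM130 in a separate fluorescence channel.
4. Acquire unsaturated images under constant settings, sampling 50 or more cells per condition from independent transfections.
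5. Define the mask using only the marker, so that the distribution of the enzyme cannot influence it. Subtract background and calculate enrichment for every cell.
6. Fit the logarithm of enrichment with variant, ligand and their interaction, allowing for differences between transfections.

A variant whose enrichment rises less than that of the normal enzyme is impaired in reaching or remaining in the Golgi. Persistent fluorescence in an ER pattern favors the first explanation, and a later time point helps to distinguish delay from lasting retention.

Findings on which cargoes accumulate are not uniform across laboratories. Each experiment should therefore include the normal fusion and confirm its rise before the variants are scored.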